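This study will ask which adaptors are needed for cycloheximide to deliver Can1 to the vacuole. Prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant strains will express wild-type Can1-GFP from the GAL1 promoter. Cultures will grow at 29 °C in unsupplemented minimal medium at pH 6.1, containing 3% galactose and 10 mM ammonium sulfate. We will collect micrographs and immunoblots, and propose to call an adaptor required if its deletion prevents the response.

The direct comparison of deletion strains is appropriate. It can miss Bul1/2 when cells grow on proline, where limited evidence suggests that neither Bul1/2 nor Art1 is needed, and Can1 substrates can complicate it by engaging Art1. Our cultures use ammonium and contain no amino acids, so the analysis will proceed as proposed.

1. Each culture will receive 3% glucose for one hour to shut off Can1-GFP synthesis. It will then be divided into an untreated portion, a portion given 50 µg/mL cycloheximide and a portion given 5 mM arginine.

2. After three hours, we will image all portions with the same settings and score surface and vacuolar fluorescence. The response of each strain will be the difference between its treated and untreated portions.

3. Arginine will serve as the positive control for endocytosis. Its effect should be strongly reduced in art1Δ cells, with some response remaining.

4. Samples withdrawn after 30 minutes of cycloheximide will be immunoblotted for Can1 ubiquitin conjugates. This will connect retention at the surface with a failure of ubiquitylation.

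5. Slower migration of Npr1 will confirm TORC1 stimulation. A parallel sample will receive 200 ng/mL rapamycin 15 minutes after cycloheximide to suppress that shift.

6. We will compare the response of each mutant with that of the wild type. We expect ubiquitylation and vacuolar delivery in wild-type and art1Δ cells, and protection in bul1Δ bul2Δ and triple-mutant cells.

7. Protection will be read as a requirement for the deleted adaptors, and an intact response as showing that they are dispensable. The expected pattern will be reported as a requirement for Bul1/2, but not Art1, in Σ1278b grown on ammonium without Can1 substrates.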